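A microbiologist would naturally assume that an abundant, intact fusion protein gives a fair test of whether bacteria deliver it into host cells. Yet some proteins are delivered efficiently only with the reporter enzyme on one particular end, possibly because it otherwise masks a signal. Repeating one design merely repeats its bias.

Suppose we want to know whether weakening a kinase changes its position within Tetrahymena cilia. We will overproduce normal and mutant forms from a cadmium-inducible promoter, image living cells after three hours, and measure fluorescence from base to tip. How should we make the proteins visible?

Whatever we attach becomes part of the molecule, and may block interactions or supply new ones. Our fluorescent tag corresponds to the reporter, and position to delivery. But the particular danger here is a false positive: a weakened kinase can crowd the tips with GFP and not with mCherry, suggesting a nonexistent trafficking defect. Weak GFP self-association is the proposed cause, so we should change the tag itself, rather than its end.

Because the artifact can affect only the mutant, an identically tagged wild type, equal expression and multiple clones cannot exclude it. Build both forms with GFP and with unrelated, monomeric mCherry, holding promoter, linker and position constant. Verify wild-type activity, compare all four at similar expression, and interpret only differences that survive the swap.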